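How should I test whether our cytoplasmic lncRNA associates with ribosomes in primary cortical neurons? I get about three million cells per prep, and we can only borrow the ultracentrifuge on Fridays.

I'd run small sucrose gradients with a puromycin control, freezing lysates until Friday.

- Lyse on ice in 300 µl of 20 mM Tris pH 7.4, 100 mM KCl, 5 mM MgCl2 and 1% Triton, with DTT, RNase inhibitor and 100 µg/ml cycloheximide. Clear, snap freeze and store at −80°C.
- Allow one prep per gradient. Treat the control with 100 µg/ml puromycin for 30 minutes, omitting cycloheximide.
- Spin 10–50% gradients in an SW55 at 45,000 rpm for about an hour at 4°C.
- Collect ten fractions, add spike-in RNA and GlycoBlue, and run RT-qPCR alongside Actb.

A shift lighter with puromycin supports association with translating ribosomes. Stalled neuronal polysomes can resist it, so include a 30 mM EDTA control too. If material is limiting, pellet through 1 M sucrose instead.

Loosely bound RNAs can fall off during the spin. If yours stays on top despite other evidence of binding, pilot 0.5–2% formaldehyde fixation, sonicating to lyse and reversing crosslinks before extraction.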